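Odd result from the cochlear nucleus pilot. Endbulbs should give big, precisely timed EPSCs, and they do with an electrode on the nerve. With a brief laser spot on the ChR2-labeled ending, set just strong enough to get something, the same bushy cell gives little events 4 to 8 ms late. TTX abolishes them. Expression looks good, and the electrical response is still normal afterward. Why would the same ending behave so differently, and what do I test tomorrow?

My best bet is that the threshold flash isn't producing a normal spike in the endbulb. The electrode sends in a full action potential that triggers many release sites together, whereas weak light slowly depolarizes a large, leaky terminal and may admit only enough calcium to release a vesicle or a few, late. TTX sensitivity doesn't exclude this, because sodium channels can amplify a local depolarization or support a stunted spike. The normal electrical response argues against damage. Not all terminals behave this way, so it needs checking at the endbulb.

Tomorrow, run a power series on the same cell with your current pulse, then 0.5 to 1 ms pulses if needed, about 20 seconds apart, going well above threshold. Plot success amplitude, failures, latency and jitter separately, and compare the small events with minis. Then move the spot back along the labeled axon and repeat, interleaving electrical trials. If the response becomes large, early and tightly timed, the problem was the stimulus. Work at the lowest power on that plateau, set for each ending, and rely on a small spot for isolation. Preferably aim at the axon, since lighting the terminal can alter release.

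If events stay small and late, you may be driving a different, weaker input or a polysynaptic route. Depress the endbulb with a short electrical train and flash immediately afterward. Reduced optical responses would support a shared ending, although the nerve electrode can recruit other inputs too. Add strychnine and gabazine to exclude inhibition.

Should even strong axonal light fail, try a larger spot, then longer expression or a faster opsin such as Chronos, since bright fluorescence doesn't guarantee enough photocurrent. Meanwhile, use the electrode for timing measurements.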